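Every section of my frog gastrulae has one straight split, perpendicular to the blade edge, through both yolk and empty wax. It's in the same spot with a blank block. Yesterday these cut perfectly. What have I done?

You've almost certainly nicked the blade, or got something stuck to its edge. A split that also appears in a blank block clears your embryos and processing.

1. Slide the blade along to an unused stretch, or fit a new one, and cut the blank block again. If the split disappears or moves with the blade, you have your answer.
2. If it stays put with a new blade, remove the blade and clean the clamp and front plate, looking for hardened wax or a burr that catches the ribbon. A damaged plate may need replacing.
3. If it returns at a fresh spot after cutting a particular block, suspect grit in that block. Trim past it, or re-embed in clean, filtered wax.

Before collecting again, take a few sections off any scored block to remove the groove. Trimming on one stretch of blade and collecting on another will spare the edge, as will keeping forceps away from it.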